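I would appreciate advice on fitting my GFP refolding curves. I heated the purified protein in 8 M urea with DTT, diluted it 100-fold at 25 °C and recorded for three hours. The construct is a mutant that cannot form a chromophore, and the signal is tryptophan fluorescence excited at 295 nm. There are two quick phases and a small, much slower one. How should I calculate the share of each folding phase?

The standard treatment counts every exponential as folding, which can mislead when the signal comes from the GFP chromophore. In that case, immature protein can apparently refold and then mature, adding a slow phase worth about 10–20% of recovery. Your mutant cannot form a chromophore, however, so maturation cannot contribute to its tryptophan signal. The standard treatment is right here, and a dithionite reoxidation control would have nothing to measure.

Subtract the buffer blank and correct for bleaching with undenatured protein. Fit F = F0 + Σ Ai[1 − exp(−ki·t)] with two terms and then three, keeping the third if it removes systematic residuals and is reproducible. Provided all three phases move in the same direction, report each rate with its share, Ai/(A1 + A2 + A3). The slowest phase stays in that denominator.

Describe these as shares of the signal change, since intermediates may differ in brightness. As with any slow refolding reaction, repeat at a few protein concentrations to check for aggregation.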